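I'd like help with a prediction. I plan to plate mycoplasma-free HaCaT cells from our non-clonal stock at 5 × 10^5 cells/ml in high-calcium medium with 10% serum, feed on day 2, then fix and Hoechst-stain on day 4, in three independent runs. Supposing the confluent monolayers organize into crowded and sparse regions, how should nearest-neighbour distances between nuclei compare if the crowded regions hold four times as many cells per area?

The area available to each cell is the reciprocal of density, and spacing scales as the square root of that area. Four times as many cells therefore gives each a quarter of the area and half the linear spacing, provided the arrangement is similar in both regions. For a random arrangement, the mean nearest-neighbour distance is 0.5 divided by the square root of density, while for hexagonal packing the constant is about 1.07. The constant cancels when the packing is alike.

One concern is that the packing may differ. Nuclei occupy more of each cell's footprint in crowded regions, which forces more regular spacing. However, confluent cells already keep their nuclei apart in sparse regions, so this should only nudge the ratio upward. High calcium can also permit stratification, and overlapping nuclei would distort projected distances or merge during segmentation. That would matter if a substantial fraction lay in a second layer, but the supposition here is a monolayer, and a few z-stacks can confirm it.

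Another concern is that a non-clonal stock might contain subpopulations that form dense and sparse patches. These cells are mixed in suspension and plated heavily, leaving only a few divisions before fixation, so large clonal patches are unlikely. Sorting of different cell types remains possible, but it would affect the explanation for the pattern. It would leave the relation between density and spacing intact.

Nearest-neighbour distances in the crowded regions should therefore be about half those in the sparse regions, measured between nuclear centres. As a rough illustration, 20 µm in sparse areas would correspond to about 10 µm in crowded ones. Edge-to-edge gaps would not follow this rule, because they also depend on nuclear size.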